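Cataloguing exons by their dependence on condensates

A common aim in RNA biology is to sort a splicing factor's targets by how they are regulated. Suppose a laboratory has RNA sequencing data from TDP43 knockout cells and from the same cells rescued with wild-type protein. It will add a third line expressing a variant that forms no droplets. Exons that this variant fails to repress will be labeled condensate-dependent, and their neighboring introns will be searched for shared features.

The catalogue is only as specific as the variant. Removing all aromatics outside the conserved helix also removes two flanking tryptophans that support exon skipping but are dispensable for droplets. Exons needing those residues would be mislabeled, contaminating the feature search. Instead, change only the phenylalanines of the C-terminal disordered segments to serine, which blocks condensation and largely preserves skipping. Verify solubility, match expression, and sequence a separate tryptophan mutant for comparison. Treat remaining defects as candidates, because failure alone is ambiguous and the evidence covers few exons in one cell line.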